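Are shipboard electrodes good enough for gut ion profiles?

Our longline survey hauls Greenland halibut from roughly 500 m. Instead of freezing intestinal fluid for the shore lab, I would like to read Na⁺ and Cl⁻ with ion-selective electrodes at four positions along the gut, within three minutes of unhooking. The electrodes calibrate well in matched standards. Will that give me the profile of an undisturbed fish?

Probably not, because the fluid can change before unhooking. Even without a swim bladder, a fish hauled for a few minutes can apparently have seawater forced into its intestine. Anterior Na⁺, Cl⁻ and osmolality rise while Mg²⁺ falls, so accurate electrodes will record what looks like absorption.

If the fish survive hauling, keep most in aerated seawater at bottom temperature. Sample from about nine days onward until readings plateau, always after four days unfed and unhandled. Treat shipboard readings as a post-capture comparison, and acknowledge that holding also changes pressure.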